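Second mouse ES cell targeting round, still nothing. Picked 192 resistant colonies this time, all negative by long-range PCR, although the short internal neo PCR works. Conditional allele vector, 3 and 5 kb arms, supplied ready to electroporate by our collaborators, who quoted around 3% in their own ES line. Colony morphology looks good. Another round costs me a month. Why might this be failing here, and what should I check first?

Check the long-range PCR first, because you may already have targeted clones. At 3% you'd expect about six in 192, and the chance of none is roughly 0.3%. The neo product only shows that the cassette is present and the DNA supports a short reaction.

- Unless it has amplified a true positive, the screen is my main suspect, since crude 96-well DNA often fails over several kilobases. Ask your collaborators for targeted cells and prepare their DNA your way. Meanwhile, pair each external primer with one that gives a similar-sized wild-type product from your existing samples. If that fails, clean up or dilute the DNA, run an annealing gradient and rescreen across the 3 kb arm. The vector itself is no control because it lacks the external primer sites.
- Next is a strain mismatch. Arms from 129 DNA used in C57BL/6 cells, or the reverse, can target tenfold or more below the isogenic rate, and polymorphisms can also spoil primer sites. Ask today which strain the arms and their cells came from. If yours differs, borrowing their line is quicker than rebuilding.
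- Their 3% may depend on a different protocol. Check whether they used negative selection, such as ganciclovir for a TK cassette, and compare G418 doses, since too much favours multicopy random integrants. Also run the supplied DNA on a gel to confirm that it's intact and linear.

If the positive control works from your style of prep and the clones stay negative, believe the result and don't repeat the round unchanged. Use their cells, or add Cas9 with a guide whose site is disrupted in the vector, which usually raises targeting substantially. Use circular donor in that case to reduce random integration.

Keep your frozen plates until this is settled. If the PCR won't cooperate, loss-of-allele qPCR or a Southern with an external probe can screen them independently. Check any positives for both junctions and the distal loxP site, which crossovers often leave out.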